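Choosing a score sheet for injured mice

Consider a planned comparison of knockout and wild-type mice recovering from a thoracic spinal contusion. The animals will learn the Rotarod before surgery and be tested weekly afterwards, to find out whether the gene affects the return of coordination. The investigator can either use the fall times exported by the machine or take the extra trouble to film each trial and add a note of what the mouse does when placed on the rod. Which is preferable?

Film the trials. Some severely contused male Wistar rats never grasp the rod, and their zeros resemble failed attempts. In mice, this is a risk to check.

Fix the attempt criterion and analysis rule beforehand, and have a blinded observer record forepaw grasp separately from time. Analyze with and without non-attempt zeros, since non-graspers may be unwilling or unable. Keep those zeros in the main analysis unless non-graspers do well on a fixed number of retries or match successful animals in locomotor score, weight, pain signs and grip. In that case, first try treating persistent non-attempts as missing.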